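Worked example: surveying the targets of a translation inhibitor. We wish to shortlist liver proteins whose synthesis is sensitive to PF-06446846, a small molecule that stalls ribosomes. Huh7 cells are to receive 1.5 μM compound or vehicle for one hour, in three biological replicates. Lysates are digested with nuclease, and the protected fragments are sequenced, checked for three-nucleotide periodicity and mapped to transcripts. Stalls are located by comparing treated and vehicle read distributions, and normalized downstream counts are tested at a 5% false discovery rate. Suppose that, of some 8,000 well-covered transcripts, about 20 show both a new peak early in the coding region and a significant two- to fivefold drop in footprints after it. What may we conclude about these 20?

Let's start with what a footprint measures: a piece of mRNA covered by a ribosome at the moment of lysis. The count at any position depends on how many transcripts there are, how often ribosomes reach that position and how long they stay. A stall should therefore give us a pileup with fewer ribosomes beyond it.

Could falling mRNA abundance give the same signal? We would need to lose half to four-fifths of a transcript within an hour, which is fast for most human messages. More decisively, having fewer copies lowers footprints along the whole coding region. It does not create a new peak with depletion starting after it. Stalling might itself trigger some decay and enlarge the drop, but that would still be a consequence of the stall. We can compare downstream counts with those before the peak, where coverage allows, and matched RNA sequencing would apportion any contribution, though the shortlist does not depend on it.

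What if there were no selective stalling? Nuclease and ligation biases make peaks, but these should appear in vehicle too. A general elongation block would redistribute ribosomes on thousands of transcripts. Normalization could hide a uniform slowdown, but would not create this local pattern in just 20. A harmless pause would give us a peak with downstream counts unchanged. Since ribosomes clear a typical coding region in minutes, an hour is ample for the depletion to reflect reduced traffic past the stall.

We may conclude that these 20 are well-supported candidates for selective inhibition by compound-induced early stalling, with synthesis of full-length protein reduced roughly two- to fivefold in Huh7 cells at 1.5 μM. They belong on the shortlist, allowing for perhaps one false discovery. How far each protein's level falls depends on its turnover, and poorly covered or unexpressed liver transcripts may include further targets.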